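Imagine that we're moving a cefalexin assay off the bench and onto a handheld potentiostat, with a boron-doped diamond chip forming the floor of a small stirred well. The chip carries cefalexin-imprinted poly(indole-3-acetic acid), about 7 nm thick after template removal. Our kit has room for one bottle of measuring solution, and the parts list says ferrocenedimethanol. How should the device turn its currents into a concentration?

Fill that bottle with 10 mM ferricyanide in 20 mM phosphate. That matters more than anything we put in the software, because a smaller instrument still reads the same film.

Now, if you tested a chip straight after coating, you'd find ferrocenedimethanol, hexaammineruthenium and ferricyanide all suppressed, and you'd think any would do. But our user gets an extracted chip, which clearly hinders only ferricyanide. The other two give little or no sign that cefalexin has rebound. Perhaps they transfer electrons over longer distances, or perhaps they escape repulsion, though neither has been demonstrated. So don't let the film's acidic groups talk you out of an anion.

Have the device store the differential pulse peak, I₀. Rinse, stir 2 mL of sample over the chip for 30 minutes at room temperature, rinse again, and read I. The signal is (I₀ − I)/I₀. Calibrate it against log concentration from 10 to 1000 nM, with non-imprinted chips alongside to show the nonspecific response. Then pack the kit with ferricyanide and one fresh chip per measurement.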